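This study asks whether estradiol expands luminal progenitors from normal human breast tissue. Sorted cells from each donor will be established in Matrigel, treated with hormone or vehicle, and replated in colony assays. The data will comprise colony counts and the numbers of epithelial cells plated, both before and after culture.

The primary endpoint will be the estradiol-to-vehicle ratio of colonies per epithelial cell plated, from feeder-free gels seeded with 50,000 progenitors. Cells this dense can persist alone, whereas irradiated fibroblasts raise the baseline and can hide a roughly twofold response. Because findings differ among laboratories, we will verify persistence and run feeder wells at matching epithelial density. Responsiveness will be judged from PGR, GREB1, H19 and ESR1 jointly at 24 hours, optionally also on treatment day seven. PGR usually rises, but flat PGR and TFF1 alone will not trigger exclusion.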